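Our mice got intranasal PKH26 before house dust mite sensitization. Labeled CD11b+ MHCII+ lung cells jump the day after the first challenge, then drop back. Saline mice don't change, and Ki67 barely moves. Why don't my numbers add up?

Most likely, dendritic cells are entering your count. They share CD11b and MHCII with interstitial macrophages and can briefly acquire PKH26 during challenges, possibly by eating labeled cells, while saline mice stay clean. Alternatively, labeled alveolar macrophages may briefly upregulate both markers, recruited monocytes may eat labeled debris, or inflamed lungs may release more cells during digestion.

Gate dendritic cells (CD11c+ MHCII+ CD64-low MerTK-negative) before looking at dye, and see whether the jump survives excluding them. Then compare absolute counts of all PKH26+ cells. A steady total, with CD11b-low cells falling as CD11b+ cells rise, supports a phenotype shift. If the total rises, dim newcomers suggest dye transfer, while extra bright cells suggest better recovery.

Next time, standardize digestion, add counting beads, and define alveolar residents as CD64+ CD11c+ Siglec-F-high before looking at CD11b. Measure baseline interstitial labeling too, since intranasal dye can label cells in that gate. Include challenged mice without dye, since activation changes autofluorescence. If it's still ambiguous, use lineage tracing or thorax-shielded chimeras to establish origin.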